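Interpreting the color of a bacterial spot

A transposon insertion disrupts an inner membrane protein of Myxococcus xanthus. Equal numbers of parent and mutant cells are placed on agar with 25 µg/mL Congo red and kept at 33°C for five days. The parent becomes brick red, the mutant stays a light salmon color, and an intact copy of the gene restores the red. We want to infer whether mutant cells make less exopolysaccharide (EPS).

The color arises from deposited cells that survive, produce descendants and surround themselves with dye-binding material. As a rough model, write

S ∝ N × p × g × e,

where S is stain retained, N is the viable inoculum, p is the fraction able to grow on dye, g is biomass formed per survivor, and e is EPS per unit biomass. Equal inocula cancel only N, leaving

S(mutant)/S(parent) = p ratio × g ratio × e ratio.

Color therefore tracks e only when growth matches. Yet ordinary Congo red concentrations can lower p and g in an envelope mutant. Complementation restores all three factors, so it cannot identify which changed.

To examine g, spot the parent, mutant, complemented strain and an EPS-deficient control with and without dye, scoring growth apart from color. Survivors can expand into vacant space, however, so a full spot does not establish that p is normal.

To isolate p, make each survivor form its own colony. Plate tenfold dilutions in triplicate on 1.5% agar with and without Congo red, and count colony-forming units (CFU). The plating efficiency is

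p = (CFU/mL with dye)/(CFU/mL without dye),

and fold sensitivity is p(parent)/p(mutant).

To isolate e, stain under conditions where growth cancels. Use separate 0.5% agar plates containing 50 µg/mL calcofluor white or 20 µg/mL trypan blue, decreasing either if it inhibits. Verify similar growth and weak staining of the deficient control.

Low p with normal independent stains means dye sensitivity without a detectable EPS defect. Several weak stains at matched growth mean reduced e. Both factors may fall. When p is low, test for outer membrane leakage, which is supported by increased sensitivity to vancomycin and rifampin but not the smaller ampicillin.

This model cannot supply a numerical correction, because plate staining is qualitative and misses modest changes. There is also too little evidence to assume a typical p, so measure it for your strain.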